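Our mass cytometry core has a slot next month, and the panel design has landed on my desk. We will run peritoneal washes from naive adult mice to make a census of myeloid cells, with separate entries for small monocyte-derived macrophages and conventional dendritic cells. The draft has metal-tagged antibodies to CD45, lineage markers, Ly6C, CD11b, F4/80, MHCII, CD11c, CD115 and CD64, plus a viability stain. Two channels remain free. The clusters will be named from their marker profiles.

Naming the clusters is where this could go wrong. Among F4/80-low MHCII+ cells, a CD115+ CD11c+ cluster will look like one macrophage population, yet it holds both monocyte-derived macrophages and apparent dendritic cells. Metal tags do not change that biology. CD64 will not divide it, and spending a channel on CD206 would only partly help.

One free channel therefore goes to RELMα. I will surface-stain cold to protect CD115, then fix, permeabilize and stain intracellularly. An identically handled aliquot lacking only that antibody will set the threshold.

For each mouse, I need the double-positive count D and its RELMα+ fraction p. Macrophages are the CD115+ CD11c− cells plus pD, and dendritic cells are the CD115− CD11c+ cells plus (1 − p)D. Any Ly6C+ cells in that last portion get flagged as probably monocyte-derived.

The lineage evidence comes from small chimera experiments, so I will label the RELMα− cells as inferred dendritic cells. In a pilot, I will check that CD115+ CD11c− cells show RELMα while CD115− dendritic cells essentially lack it.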